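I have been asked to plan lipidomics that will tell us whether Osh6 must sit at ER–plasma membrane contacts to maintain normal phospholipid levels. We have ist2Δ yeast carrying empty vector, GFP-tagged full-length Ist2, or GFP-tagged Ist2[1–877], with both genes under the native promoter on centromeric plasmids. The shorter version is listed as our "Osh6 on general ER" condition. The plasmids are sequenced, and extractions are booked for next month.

Ending at residue 877 leaves Ist2's long disordered tail attached at only one end. That protein tends to mislocalize and apparently aggregate, even from its own promoter. A substitute plasma membrane anchor rescues it, suggesting that both ends need holding. My lipid profile could therefore reflect lost functional Ist2 and say nothing about relocated Osh6. The rescued version won't serve either, because it tethers again.

I'll graft the Osh6-binding region, residues 704–761, onto a well-behaved ER protein, trying spacers of 23 and 40 residues on the membrane side. This design is untested, so I'll pilot several hosts and keep the truncation only for comparison.

Before extracting anything, I need images in ist2Δ beside full-length Ist2 and an ER marker. I want a nuclear ring without stray puncta, and Osh6 recruitment that disappears with a binding-site mutation. Only grafts that pass go on to lipidomics.

Aggregation is inferred from microscopy, and other labs' results are mixed, so I'll check our truncation across several transformants in the same session.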